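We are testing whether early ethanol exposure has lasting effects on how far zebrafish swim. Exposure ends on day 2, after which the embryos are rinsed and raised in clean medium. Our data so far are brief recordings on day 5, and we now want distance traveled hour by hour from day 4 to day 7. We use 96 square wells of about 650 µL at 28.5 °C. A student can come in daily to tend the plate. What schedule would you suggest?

Your student only needs to check temperature and tracking from outside the box, because this plate should be sealed. Tending open wells means letting salts build up all day, then suddenly diluting them and startling the fish. A 10% water loss, for instance, raises concentration by about 11%.

On the evening of day 4, distribute exposed and control larvae singly, including spares, with embryo medium up to the rims. Wipe the rims dry, roll optical qPCR film across the plate, and press it around each well. Mark any well containing a bubble for exclusion, since its distances may be unreliable. Tune detection with the film in place, against both lit and dark video. Add no food or liquid afterward. On day 7, inspect the fish and also exclude wells with new bubbles or leaks.

Although suffocation is a natural worry, sealing causes no evident harm at these ages. Swimming is reportedly better sustained, though nobody has shown that salt is the reason. If daytime activity declines in controls, check health, temperature, and adhesion, then run sealed and refilled siblings side by side.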